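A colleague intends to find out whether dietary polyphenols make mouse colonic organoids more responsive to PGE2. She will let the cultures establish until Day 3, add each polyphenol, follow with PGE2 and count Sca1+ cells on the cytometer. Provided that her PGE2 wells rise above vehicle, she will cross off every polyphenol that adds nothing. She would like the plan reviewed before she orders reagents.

A culture can respond to PGE2 at an age when an enhancer no longer works. In mouse small intestinal organoids, PGE2 induces Sca1+ cells both early and late, yet 500 µM melatonin boosts that induction only with Day 1 pretreatment, and fails with Day 3 pretreatment. Her control therefore cannot justify crossing anything off. Colon cultures and polyphenols may follow a different schedule, so she should compare ages directly.

She should divide one passage between Day 1 and Day 3 pretreatment, with identical exposure times, and repeat this in three independent cultures. Each age needs its own vehicle, polyphenol, 500 nM PGE2, combination, and 500 µM melatonin plus PGE2 wells. Enhancement means that the combination's gain over vehicle is larger than the sum of the separate gains.

She can then use whichever age reveals enhancement. If neither does and early melatonin works, the negative stands for that dose and those ages. If melatonin fails too, she should check the assay in small intestinal organoids before rejecting any polyphenol.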